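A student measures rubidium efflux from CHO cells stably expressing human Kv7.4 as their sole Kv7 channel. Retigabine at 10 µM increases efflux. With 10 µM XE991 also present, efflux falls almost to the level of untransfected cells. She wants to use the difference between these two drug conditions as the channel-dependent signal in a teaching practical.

A hasty subtraction would understate the signal if the blocked wells still conducted substantially. Simple binding leaves a fraction u = 1/(1 + concentration/IC50), although measured inhibition is preferable. An opener multiplies this by its enhancement F, giving roughly uF times baseline current. For Kv7.5-containing channels in 10 µM XE991, u is about one-half, so anything beyond doubling exceeds baseline.

Her cells express Kv7.4, for which u is below one-fifth and rescue is slight, so the ordinary subtraction stands. Results vary across laboratories, so check your own blocked wells against untransfected cells, as she did.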